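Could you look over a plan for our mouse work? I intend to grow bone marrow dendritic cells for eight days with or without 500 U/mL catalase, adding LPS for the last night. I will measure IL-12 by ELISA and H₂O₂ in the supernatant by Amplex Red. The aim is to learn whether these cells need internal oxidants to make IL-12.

Your question concerns the inside of the cell, but your only oxidant reading comes from outside it. Those compartments can move in opposite directions. In LPS-matured human monocyte-derived dendritic cells, a week with 1000 U/mL catalase cuts medium H₂O₂ by about a third while lifting the intracellular oxidant signal by about 60%, most likely through increased production. With your species and dose, a rise is something to check for.

Split each mouse's marrow between catalase and no catalase. At harvest, run Amplex Red on the supernatant and CellROX flow cytometry on live cells from the same well. Call the CellROX result an oxidant signal, since the dye is not specific for H₂O₂.

If that signal rises, repeat both conditions with vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium, reading IL-12, CellROX and viability. A compound that lowers the signal and opposes catalase's effect in viable cells implicates internal oxidants in that effect.

Run the paired readings first, and commit mice to the inhibitor cultures only once you see a rise.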